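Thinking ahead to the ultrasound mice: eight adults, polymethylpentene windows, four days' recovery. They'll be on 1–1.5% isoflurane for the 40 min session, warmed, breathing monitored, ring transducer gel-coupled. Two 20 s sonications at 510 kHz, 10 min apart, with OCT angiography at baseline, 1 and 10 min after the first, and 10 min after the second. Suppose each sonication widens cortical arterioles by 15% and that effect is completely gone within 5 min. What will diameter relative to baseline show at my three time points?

The timing does most of the work here. Your 1 min scan falls inside the response, so it should capture the widening, assuming it has developed by then. The scan 10 min after the first sonication comes at least 5 min after recovery, provided you take it just before sonicating again. The second response then starts from the original diameter and also ends well before you look, so nothing accumulates.

I did wonder whether the session itself could leave the later readings high, since isoflurane dilates cerebral vessels. However, your baseline is also taken under isoflurane with the transducer coupled, so only a further change over the roughly 20 min between first and last scans would count. Most of that dilation develops soon after induction, and your mice are warmed, with breathing monitored, at an ordinary maintenance dose. With a settled baseline and the vaporizer held steady, I'd roughly expect a few percent of wander, well short of 15%. The imaging light should contribute little at normal OCT power.

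So expect about 115% of baseline at 1 min, about 100% at 10 min after the first sonication, and about 100% at 10 min after the second. The second dilation will happen between scans, so that last reading will show recovery from it.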